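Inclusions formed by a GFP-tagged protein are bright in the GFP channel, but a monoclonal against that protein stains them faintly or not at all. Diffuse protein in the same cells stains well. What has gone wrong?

Most likely the antibody cannot reach its epitope inside the inclusions. Either the epitope is buried by aggregation, or the inclusion is too dense for IgG to penetrate. GFP needs no such access, and the good diffuse staining shows that your antibody and basic protocol work.

Start with a confocal slice through a large inclusion, with neither channel saturated. These are the possibilities, likeliest first:

- A bright rim around a dark core suggests poor penetration. Shorten fixation to 10 minutes in 4% PFA, permeabilize with 0.5% Triton for 15 minutes, and incubate the primary overnight or longer.

- No staining even at the surface suggests a buried or modified epitope. Try citrate at pH 6 and 95°C for 10 to 20 minutes, or 1% SDS for five minutes followed by thorough washing. Amyloid-like inclusions may need 70 to 88% formic acid for a few minutes. A polyclonal or an antibody to a distant region is often the easier fix.

- The inclusions may contain a cleaved fragment that retains GFP but lacks your epitope. Blot both the soluble fraction and the pellet, solubilized in urea and SDS, with anti-GFP and your monoclonal. A smaller band seen only by anti-GFP points to cleavage, and you would need an antibody to the retained region.

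The quickest useful experiment is to stain parallel coverslips with your monoclonal, with and without retrieval, and another with anti-GFP detected in far-red. If anti-GFP also misses the cores, access is the general problem. If it fills them, the trouble is specific to your epitope. Harsh retrieval can destroy GFP fluorescence, so image first on gridded coverslips and return to the same cells.

If nothing restores staining, count inclusions by GFP and measure insoluble protein by filter trap or fractionation. Avoid using this monoclonal's intensity as a measure of total protein, because anything that promotes aggregation will look as though it lowers it.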